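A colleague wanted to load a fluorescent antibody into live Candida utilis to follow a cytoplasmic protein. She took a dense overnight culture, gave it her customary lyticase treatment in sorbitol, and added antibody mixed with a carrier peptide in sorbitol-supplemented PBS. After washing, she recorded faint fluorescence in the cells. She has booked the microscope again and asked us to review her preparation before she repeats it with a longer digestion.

Intact C. utilis takes up large proteins carried by the peptide Xfect, antibodies included. Even β-galactosidase, about three times the mass of an IgG, enters roughly as well with the wall present as without it. Longer digestion is therefore likely to cost her cells without brightening them, and she should omit the lyticase.

The most useful change is the buffer, followed by a younger culture. She should regrow the yeast in YPD, harvest below an OD600 of 1, and wash it into salt-free 10 mM MES, pH 6.0, at about 4 × 10⁷ cells per mL. After 4–5 µg of antibody has stood with Xfect for 30 minutes at room temperature, she can add it to the cells for an hour and rinse with PBS.

Before imaging, five minutes in 1% trypsin in PBS at 37°C and another wash will reduce surface cargo. Antibody without peptide provides the background. A parallel delivery in PBS will show whether MES helps her strain. She must still confirm target binding, since internal antibody could be trapped in endosomes.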